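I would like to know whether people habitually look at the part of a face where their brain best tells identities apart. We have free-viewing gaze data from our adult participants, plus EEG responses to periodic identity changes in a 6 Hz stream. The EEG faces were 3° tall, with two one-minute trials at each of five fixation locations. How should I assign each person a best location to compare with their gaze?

Picking each person's largest response would risk labeling noise as preference, obscuring any relationship with gaze. At 3° and two minutes per location, identity responses are so weak that only around 15% of adults pass at all five. Most pass at some and fail at others, so you can assume neither equivalent locations nor real preferences.

Check detection first, requiring z > 1.64 for the summed identity harmonics against neighboring frequency bins. If most participants fail somewhere, set these recordings aside for this question. Record again with faces about 6.7° tall, beyond which detection improves little.

Then take each person's five baseline-corrected amplitudes. Flag a location only if it exceeds their median by 2.5 × 1.4826 × their median absolute deviation, and confirm it in another recording. Many people will have no marked preference. Compare the confirmed locations with gaze.

Just below the nasion, at the top of the nose, is a sensible default for single-location work. Evidence that it is best is thin, however, and your question needs all five.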